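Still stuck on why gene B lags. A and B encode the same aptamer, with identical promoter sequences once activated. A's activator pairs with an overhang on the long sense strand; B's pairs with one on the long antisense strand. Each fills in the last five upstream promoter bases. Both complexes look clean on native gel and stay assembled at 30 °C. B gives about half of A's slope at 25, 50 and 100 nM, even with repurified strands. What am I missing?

Most likely B lags because its nick is on the slower strand. A's activator completes the antisense (template) strand, while B's completes the sense (nontemplate) strand, each leaving a break between −13 and −12. A template nick there usually performs close to an intact T7 promoter, whereas a nontemplate nick can roughly halve the rate at 30 °C. Weaker polymerase binding may be the reason, though the mechanism is unsettled. It happens in properly annealed complexes, so a native gel would not reveal it and repurifying would not cure it.

To confirm this and rule out other causes, I'd work in this order.

1. Test the nick by making an unbroken version of each gene, with the activator and its neighboring strand ordered as one oligo and the flanks unchanged. Run all four at 50 nM from one master mix, comparing early slopes. Expect B to speed up and A to change little. If the intact pair match, the junction is responsible. Ligation also works, provided you add a 5′ phosphate at the nick, which means on A's activator and on B's short sense strand, and confirm sealing on a urea gel.

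2. If intact B still lags, compare the upstream flanks. The activator binding regions lie right beside the promoter, where sequence affects activity and AT-rich DNA tends to help. Give B the same flank as A and retest.

3. If the flanks already match, check that the transcribed regions are identical from +1 to the end, including any leader. Compare RNA yields on a urea gel, since equal RNA with unequal fluorescence points to aptamer folding.

Before ordering, check B's design for a missing base or unpaired flap at the junction, as either can leave the complex stable but less active.

If the nick is responsible, the cleanest fix is to rebuild B in A's orientation, with its own activator sequence. Keep the sense strand continuous, end the antisense strand at −12, and add at least one activator per gene. That is the usual genelet arrangement. If B's orientation must stay, try moving the nick a base or two either way, measuring the off state each time because leaving more of the promoter paired can increase leak. If you only need matched rates, start with twice as much B and proportionally more activator, then adjust by slope.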